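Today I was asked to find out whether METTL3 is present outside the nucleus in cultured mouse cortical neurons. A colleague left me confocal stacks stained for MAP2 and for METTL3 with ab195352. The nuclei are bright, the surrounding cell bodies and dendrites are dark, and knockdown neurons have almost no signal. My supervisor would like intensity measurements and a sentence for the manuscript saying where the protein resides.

The catalog number matters here: Abcam ab195352 can leave cytoplasm dark even when METTL3 is there. Knockdown only proves that the visible signal is genuine, so I cannot write "exclusively nuclear." I'll stain fresh cultures with Proteintech 15073-1-AP, which detects both pools, using knockdown neurons to judge background. With support from just one laboratory, that choice needs verifying in mouse neurons. I'll compare the staining with blots of clean nuclear and cytoplasmic fractions and, if expression is practical, with anti-tag images of tagged METTL3. The sentence waits until they agree.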